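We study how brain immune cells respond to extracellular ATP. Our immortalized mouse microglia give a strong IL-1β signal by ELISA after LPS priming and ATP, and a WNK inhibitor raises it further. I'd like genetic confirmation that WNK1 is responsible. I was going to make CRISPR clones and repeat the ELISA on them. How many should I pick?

I would skip cloning, because even a large screen may give you no nulls. Your ATP response indicates working NLRP3, and in immortalized macrophages that pathway appears to eliminate cells lacking WNK1. Removing NLRP3, ASC or caspase-1 makes nulls recoverable, but would abolish your readout. Heterozygotes keep NLRP3 restrained, so they won't answer the question either.

Instead, derive and immortalize cells from mice with two floxed Wnk1 alleles and CreERT2. Grow all you need while the gene is intact. Find a 4-hydroxytamoxifen dose that removes the protein in 48 hours, judging by a gradient-gel immunoblot with overnight cold transfer. Treat the experimental batch, then prime and stimulate without further passaging. Include identically treated Cre-negative cells, and measure LDH alongside IL-1β. Primary macrophages from homozygous floxed LysM-Cre mice offer a useful second system.

I am extrapolating to microglia from modest macrophage evidence. To see whether selection operates in your cells, keep a spare treated flask growing and check whether the deleted allele becomes rarer.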